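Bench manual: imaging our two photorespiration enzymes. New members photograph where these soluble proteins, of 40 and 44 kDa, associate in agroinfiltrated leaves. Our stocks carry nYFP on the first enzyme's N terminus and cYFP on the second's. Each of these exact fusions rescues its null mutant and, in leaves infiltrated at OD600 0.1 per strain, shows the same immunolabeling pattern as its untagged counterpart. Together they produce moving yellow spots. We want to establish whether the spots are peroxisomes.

Use the existing pairing. Swapping fragments and termini against every marker is needed when a tag might conceal a targeting signal, especially on an untested membrane protein smaller than the tag. Here, both fusions are already known to function and localize normally under the working conditions, so that comparison would add little.

1. Combine the two stock strains with a red peroxisomal marker strain at OD600 0.1 each. This keeps expression at the level where localization was verified.

2. Infiltrate a negative control using a noninteracting protein from the same compartment, because YFP halves can assemble without specific binding. Prepare single-fluorophore samples to check bleed-through.

3. Image live tissue at three days, using line-sequential acquisition and unsaturated settings. This limits channel cross-talk and displacement of moving organelles between channels.

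4. Measure Pearson and thresholded Manders coefficients in about ten regions. They describe how closely the intensities track and how much signal overlaps. Apply Costes randomization to check that the correlation exceeds chance.

5. Capture a short movie. Streaming organelles often brush past each other, whereas a true match travels with its marker.

6. Perform three independent experiments, since expression differs between plants and infiltrations.

7. If the spots consistently overlap and move with the marker, and the controls are clean, report the complex as peroxisomal. State the constructs and density, and cite the rescue and immunolabeling records, which justify using one configuration. Draw no conclusions about how long binding lasts, because assembled YFP holds the partners together.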